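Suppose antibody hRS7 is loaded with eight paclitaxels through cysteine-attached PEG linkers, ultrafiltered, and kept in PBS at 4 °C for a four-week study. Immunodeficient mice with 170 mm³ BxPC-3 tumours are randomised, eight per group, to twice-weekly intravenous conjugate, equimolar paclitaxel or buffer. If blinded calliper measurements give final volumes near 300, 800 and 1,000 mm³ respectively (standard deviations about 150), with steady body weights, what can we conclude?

The conjugate spends four weeks in PBS, and paclitaxel is usually attached through an ester that can hydrolyse, so later doses might contain some free drug. At 4 °C and near-neutral pH, that loss should be slow. It would also make the conjugate behave more like the equimolar paclitaxel arm, shrinking its advantage, so it cannot account for the result.

With eight mice per group and standard deviations of 150 mm³, the standard error of a difference between means is about 75 mm³. The 500 mm³ gap between conjugate and paclitaxel is nearly seven times that, and randomisation and blinding make bias an unlikely explanation. Tumours gained about 130 mm³ on conjugate, 630 on paclitaxel and 830 on buffer, which corresponds to roughly 85% growth inhibition for the conjugate and 25% for the free drug.

The conjugate therefore controls BxPC-3 tumours substantially better than the same amount of free paclitaxel. It slows growth strongly, though without shrinking the average tumour, at a dose that causes no weight loss.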